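A Kv7 potassium channel needs the membrane lipid PIP2 to open. Certain mutants withstand two different ways of removing that lipid, as though they bound it tightly, yet they need more of it than normal. Sluggish lipid exchange may deceive both tests.

Similarly, two antibody-based maps of a transcription factor's binding can omit the same occupied sites near gene starts, possibly because other proteins obstruct capture there. In each case, the second test is open to the same fault as the first, and its agreement adds little.

**Worked case**

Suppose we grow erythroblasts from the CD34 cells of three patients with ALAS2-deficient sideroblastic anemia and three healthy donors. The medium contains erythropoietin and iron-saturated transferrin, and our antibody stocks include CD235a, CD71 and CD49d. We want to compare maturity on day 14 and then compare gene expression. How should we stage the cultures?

It is tempting to measure CD71 and confirm with CD49d. But these markers, like the paired depletion tests or binding maps, share an assumption: that the signal keeps its usual meaning in unusual circumstances. Here, disturbed heme and iron metabolism could undermine both.

The direction has to come from erythroid biology. In ALAS2-mutant HUDEP-2 cells, both markers can be low despite less mature morphology, possibly through iron overload. For primary cells this is only a suspicion, but it would make lagging patient cultures appear advanced.

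Settle it by scoring coded May-Grünwald-Giemsa cytospins alongside the flow data. Judge nuclear condensation and size, because heme shortage alters cytoplasmic color. If the methods disagree, let morphology set the direction, and check by differentiating with 5-aminolevulinic acid, starting from the 1 mM used for HUDEP-2. Bypassing ALAS2 should increase heme and mature forms if heme deficiency is responsible. If patient cells lag, control the expression comparison with an earlier donor harvest that looks no more mature than theirs, without sorting on either marker.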